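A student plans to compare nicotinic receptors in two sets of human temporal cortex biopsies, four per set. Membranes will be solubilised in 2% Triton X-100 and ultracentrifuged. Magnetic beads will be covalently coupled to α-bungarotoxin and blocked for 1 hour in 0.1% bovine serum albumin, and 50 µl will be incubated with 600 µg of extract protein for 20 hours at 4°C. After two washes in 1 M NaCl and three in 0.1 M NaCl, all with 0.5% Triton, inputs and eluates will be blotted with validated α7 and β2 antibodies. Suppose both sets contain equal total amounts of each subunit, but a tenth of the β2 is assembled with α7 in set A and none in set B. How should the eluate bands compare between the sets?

Let's draw what toxin affinity purification was built for: the muscle-type receptors of electric organ. That material offers abundant receptor, pentamers that survive mild detergent, and accessible high-affinity toxin sites. Human cortex has far less receptor, but its pentamers also hold together in cold Triton, and α7 binds the toxin tightly. We also have a large pool of β2 in receptors such as α4β2, which do not bind it.

That pool gives us our first concern, because it could stick to the beads and put β2 in both eluates. How much sticking would matter? Set A has a tenth of its β2 available for specific capture. If we recover roughly half of that, our signal is 5% of input β2, so several percent of the unrelated pool would have to survive washing to obscure the difference. We have removed aggregates by ultracentrifugation, blocked the beads, and washed five times in detergent, twice with 1 M salt. Retention on that scale is unlikely, and background should be similar in both sets. Competition with excess free toxin would identify any trace that remains.

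We also need the mixed receptor to keep a toxin site, which lies chiefly at an interface between two α7 subunits. Any pentamer with three or more α7 subunits necessarily has one. Forms richer in β2 could be missed, and fewer sites could lower recovery, but losing the signal would require nearly all the heteromers to lack usable sites. We have no reason to expect that, and 20 hours gives binding ample time.

So we expect matching inputs, and α7 bands of broadly similar strength in both sets of eluates. The β2 band should be present in set A, representing at most about a tenth of input β2 after allowing for loading, and absent or at faint background in set B. That difference would reflect assembly of β2 with α7.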